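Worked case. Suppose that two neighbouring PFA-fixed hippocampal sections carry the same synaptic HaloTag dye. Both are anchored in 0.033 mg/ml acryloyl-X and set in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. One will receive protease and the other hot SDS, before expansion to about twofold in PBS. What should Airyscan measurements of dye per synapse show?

Notice that both treatments act on the very material that tethers the signal. Where an indicator is secured indirectly, damage to the tether can release it. Two methods that share this weakness may agree with each other and still both be wrong.

The tether here is protein. Digestion can cut the tag away from its anchors, while denaturation can free whole molecules that were never anchored. Either section may therefore read low, by an amount that has not been measured. Taking the brighter one as the truth could still understate the dye present.

The better preparation uses neither treatment. After an hour of polymerization at 37°C, trim the gel and wash it in pure water for an hour, three times over. Intact brain in this formulation expands about twofold without visible cracking. Light anchoring, low charge and the unsoftened tissue probably all contribute, so keep the recipe together.

Outcomes in water vary among laboratories. Before committing a series, image one section before and after expansion, examine it for damage, and compare landmark spacing and integrated fluorescence after background subtraction.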